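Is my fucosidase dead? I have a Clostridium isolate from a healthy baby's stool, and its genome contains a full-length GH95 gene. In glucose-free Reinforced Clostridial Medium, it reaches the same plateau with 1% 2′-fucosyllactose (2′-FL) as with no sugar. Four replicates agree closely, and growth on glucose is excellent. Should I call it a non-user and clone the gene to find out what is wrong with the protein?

Hold off on cloning. A strain with a perfectly active enzyme can look negative in that broth and still consume 2′-FL in yeast-Casitone medium (YCFA minus the fatty acids). Neither tight replicates nor glucose growth would warn you.

Grow it in both media for 48 hours, each with no-sugar, glucose and uninoculated controls and a known user. Compare curve areas and organic acids against the corresponding no-sugar culture. Then spot the supernatants on a thin-layer plate beside 2′-FL, lactose and fucose, whatever the growth looked like.

If 2′-FL declines with extra growth or acid in either medium, you have a user, even if fucose remains. Lactose and fucose both piling up demonstrates only cleavage. If only the known user touches the sugar, report "use not detected" and list the conditions.

Before reaching for a third medium, run a signal peptide prediction and search for a fucosyllactose transporter with its binding protein. Finding either keeps the medium under suspicion. The evidence comes from one species, so a positive retest isn't guaranteed.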